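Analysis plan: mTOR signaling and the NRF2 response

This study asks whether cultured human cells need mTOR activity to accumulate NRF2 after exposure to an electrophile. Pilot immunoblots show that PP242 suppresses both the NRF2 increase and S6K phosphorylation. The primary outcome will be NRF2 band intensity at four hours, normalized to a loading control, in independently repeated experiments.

The conventional analysis would credit any PP242 effect to mTOR, but this compound can block induction in HEK293T cells where Torin1, rapamycin and starvation do not. Because reports conflict, we will test all four in our cells, matching PP242 and Torin1 for suppression of phospho-S6K and phospho-4E-BP1. Induction, defined as normalized NRF2 with electrophile minus that without, will be compared directly with induction under vehicle. A block unique to PP242 will be classed as probably off-target. One shared by Torin1 will prompt genetic confirmation before any mechanism is proposed.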